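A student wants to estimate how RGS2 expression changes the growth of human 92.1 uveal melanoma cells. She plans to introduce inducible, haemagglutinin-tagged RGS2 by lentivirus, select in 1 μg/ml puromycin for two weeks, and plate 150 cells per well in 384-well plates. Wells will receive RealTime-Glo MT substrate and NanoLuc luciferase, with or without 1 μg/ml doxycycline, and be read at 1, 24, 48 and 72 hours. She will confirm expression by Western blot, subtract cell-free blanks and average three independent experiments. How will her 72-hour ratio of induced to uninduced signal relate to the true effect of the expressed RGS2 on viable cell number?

Consider what one of these cells goes through. It is trypsinised, lands among about 150 others and spends several hours attaching, while doxycycline starts RGS2 production. As the protein accumulates, it should dampen Gαq signalling, so any slowing of division probably begins around the end of the first day. Meanwhile, the cell continuously reduces the substrate that luciferase uses outside. Even after two or three doublings, there are roughly a thousand cells at most, so crowding and substrate exhaustion are unlikely.

The cell also experiences doxycycline itself, which can inhibit mitochondrial translation, and cell-free blanks cannot reveal that. To mimic a substantial RGS2 effect, however, the drug would need to cut the signal by tens of percent. At 1 μg/ml for three days, I would expect little or no change, with marked effects more typical of higher doses. Parental cells with and without doxycycline would check this cheaply.

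A cell with weaker Gαq signalling might also reduce less substrate while remaining alive. That could somewhat exaggerate inhibition, but it would take a large metabolic shift to create the appearance of strong growth suppression, and 92.1 cells depend on this pathway to divide.

Your 72-hour ratio should therefore be a reasonable estimate of relative viable cell number, right in direction and approximate size. A ratio of 0.6 would mean roughly 40% fewer viable cells after three days of induction, including the initial lag. It will not by itself separate slower division from death.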